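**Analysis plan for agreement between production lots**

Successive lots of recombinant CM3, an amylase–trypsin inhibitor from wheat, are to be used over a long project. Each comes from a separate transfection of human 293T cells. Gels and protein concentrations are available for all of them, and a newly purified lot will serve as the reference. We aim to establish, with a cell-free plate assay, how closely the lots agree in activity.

Lots will be compared by their inhibition of α-glucosidase. The two enzymes in the protein's name are unsuitable defaults, since CM3 expressed in human cells may inhibit neither, a limitation that extends to 0.19, CM1 and CM3 expressed in Pichia. Good and degraded lots would then look identical.

Human-cell CM3 can inhibit α-glucosidase, but this is not yet well established. We will therefore first demand a dose response from the reference, alongside an inhibitory acarbose control and an inactive mock purification. Failure will prompt a change of enzyme source and a separate structural check.

Buffer-matched dilutions will be preincubated with the yeast enzyme, and hydrolysis of p-nitrophenyl-α-D-glucopyranoside, supplied at no more than about Km, will be read at 405 nm. Blank-corrected rates will give I = 1 − (lot rate / buffer rate). Potency will be stated as 100 × IC50(reference) / IC50(lot). If half inhibition is unattainable, we will state 100 × I(lot) / I(reference) at one concentration where inhibition scales roughly with dose.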